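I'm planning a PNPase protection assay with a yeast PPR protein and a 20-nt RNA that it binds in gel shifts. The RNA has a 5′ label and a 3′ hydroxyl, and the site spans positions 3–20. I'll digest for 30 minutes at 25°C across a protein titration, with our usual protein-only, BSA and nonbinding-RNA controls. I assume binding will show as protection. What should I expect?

Protection is an indirect report of binding, and indirect reports can fail for reasons of their own. Motor proteins can coat a microtubule yet give little diffraction signal, because that signal also requires them to sit still.

The corresponding danger with PNPase is that it engages on a free 3′ tail and then ploughs through the site, probably removing the protein. That isn't seen consistently across labs, so it needs checking whenever a tailed probe comes up negative. But it requires RNA downstream of the site, and your site runs to the last nucleotide.

Go ahead as planned. Protection should appear as full-length RNA that increases with protein dose, perhaps without reaching the protein-only level. There is nothing to trim, so score the 20-nt band.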